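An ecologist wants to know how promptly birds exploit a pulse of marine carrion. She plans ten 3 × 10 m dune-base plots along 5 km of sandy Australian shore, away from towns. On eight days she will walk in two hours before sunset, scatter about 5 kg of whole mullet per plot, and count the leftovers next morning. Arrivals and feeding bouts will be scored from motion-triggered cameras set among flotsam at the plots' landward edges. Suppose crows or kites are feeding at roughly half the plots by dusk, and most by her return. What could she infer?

The obvious reading is that birds find and use stranded fish quickly, reaching about half the patches within two hours and most by the next morning. Because crows and kites feed by day, the later arrivals probably also represent only a few hours of searching.

That would be undone if the birds were really drawn by the cameras or the ecologist's tracks, and would otherwise have missed the fish. Those cues would have to be more conspicuous than 5 kg of whole mullet lying on open sand, along a shore that such scavengers routinely patrol. A small camera among flotsam and a line of footprints are weak signals by comparison, and birds away from towns have little prior reason to link either with food. She is also scoring feeding, which curiosity about equipment would not produce.

The straightforward reading therefore holds. On this shore, crows and kites exploit a carrion pulse of this size within hours, often on the evening it appears, and the camera timestamps will give the delay for each plot.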